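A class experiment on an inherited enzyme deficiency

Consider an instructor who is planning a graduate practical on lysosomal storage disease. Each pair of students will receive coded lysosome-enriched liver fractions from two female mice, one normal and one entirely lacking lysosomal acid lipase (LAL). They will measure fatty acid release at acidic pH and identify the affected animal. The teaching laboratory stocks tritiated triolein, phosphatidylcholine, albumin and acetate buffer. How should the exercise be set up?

The instructor should first order phosphatidylinositol. An emulsion made from the stocked phosphatidylcholine alone would give almost the same rate for both animals, leaving students unable to break the code. Liver fractions contain another acid lipase activity, whose identity is unknown, and a negatively charged phospholipid shifts the assay in favour of LAL so that its absence becomes visible.

The class substrate contains 300 µM triolein, 10 µCi/ml tritiated triolein and 45 µM phospholipid, made up of three moles of phosphatidylcholine to one of phosphatidylinositol. Adding 17 µM bis(monoacylglycero)phosphate is optional. The lipids are dried together and sonicated in 100 mM sodium acetate at pH 4.5, after which fatty-acid-free albumin is added to 5%.

Students mix 100 µl of substrate with 100 µl of each unknown, containing 50 µg of protein, and prepare a blank without sample. After an hour at 37 °C, they extract the free fatty acid, measure it by scintillation counting and subtract the blank. They should also blot both fractions for lysosomal markers, because deficient liver yields a less enriched preparation.

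A second session can explore the other lipase activity using 45 µM phosphatidylcholine by itself. On seeing similar totals, students may conclude that LAL plays no part under these conditions. To correct this, have them assay each fraction with vehicle, with 20 µM Lalistat 2 and with 20 µM orlistat. Lalistat, which inhibits LAL, leaves only about a quarter of the normal fraction's activity while sparing that of the knockout. Orlistat abolishes nearly all hydrolysis. Any study of the other lipases on this emulsion thus needs a Lalistat tube alongside.

For the diagnosis itself, students should use the emulsion containing phosphatidylinositol and name the animal with the lower rate as the affected one.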